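Does a published dose belong to the drug, or to the cells it was tried on? The mitochondrial inhibitor BAY 87-2243 abolishes respiration in human cancer cells at a concentration far too low for mouse melanoma cells, possibly because its binding site differs. Another inhibitor, EVP 4593, transfers much better.

A working number thus contains hidden facts about its source. Applied elsewhere, it predicts the source's behaviour, and only known examples of the new kind reveal whether that matters. Consider a case from microscopy.

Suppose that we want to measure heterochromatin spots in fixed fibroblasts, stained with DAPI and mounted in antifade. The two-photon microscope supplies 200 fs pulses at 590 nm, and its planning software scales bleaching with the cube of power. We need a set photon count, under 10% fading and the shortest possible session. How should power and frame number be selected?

The software's exponent corresponds to the human dose, and DAPI to the mouse cells. Several fluorophores do bleach at least cubically, but crediting a less sensitive dye with their response overprices power and lengthens the session for nothing.

For reasons not yet known, DNA stains need not follow the cube. Mounted DAPI near 590 nm has a bleaching exponent above 1 but no higher than 2, and a signal exponent around 1.7 before saturation. Tripling power should multiply the fading rate by 3–9, rather than 27, and leave bleaching at equal counts nearly the same.

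As these estimates have a narrow basis, record fresh fields at 3, 6 and 9 mW. At each, obtain signal per frame and fading rate per frame, k. Find the number of frames, N, that reaches the target count. For exponential decay, the loss is 1 − exp(−kN). Select the smallest N that loses under 10%, and verify that spot measurements are unaffected.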